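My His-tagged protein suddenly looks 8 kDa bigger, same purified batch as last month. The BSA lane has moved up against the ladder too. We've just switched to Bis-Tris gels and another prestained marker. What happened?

Your protein is almost certainly fine. BSA moved too, so what changed is how the ladder runs relative to your samples.

Prestained markers carry dyes that alter their migration, and their apparent sizes depend on the gel and buffer. The same band can be assigned noticeably different sizes in Tris-glycine and Bis-Tris, and different again in MOPS and MES. Brands also disagree with each other, so changing both could easily account for 8 kDa.

- Look up the manufacturer's chart for your new marker in your exact gel and running buffer. The familiar values are often for Tris-glycine, and relabelling the bands may be all you need.
- To confirm, run your protein, BSA, both prestained markers and an unstained ladder on one gel, then stain with Coomassie. Reduced BSA should sit near 66 kDa against the unstained ladder, which is the one to trust for sizing.

If your protein still runs a little high, that can simply be its behaviour in the new system. Intact mass spectrometry will settle it if the exact mass matters. Otherwise, note the new apparent size with the gel, buffer and marker, and carry on using the batch.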